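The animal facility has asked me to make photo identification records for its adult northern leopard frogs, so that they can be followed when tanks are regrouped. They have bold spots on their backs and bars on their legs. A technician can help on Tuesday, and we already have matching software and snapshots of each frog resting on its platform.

A quick run on those snapshots could call one frog two, because highlights and skin shadows become false features and tucked legs hide bars. Drying and shading would still leave shadows, whereas water suppresses them and the glare. I will have the technician briefly submerge each frog in a plain, shallow bath of clean water, gently drawing its ankles back into the same slightly bent, untwisted pose. I will photograph from overhead through calm water, shaded and without flash. Since this technique comes from another species, I will first test whether repeat pictures retrieve known individuals.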